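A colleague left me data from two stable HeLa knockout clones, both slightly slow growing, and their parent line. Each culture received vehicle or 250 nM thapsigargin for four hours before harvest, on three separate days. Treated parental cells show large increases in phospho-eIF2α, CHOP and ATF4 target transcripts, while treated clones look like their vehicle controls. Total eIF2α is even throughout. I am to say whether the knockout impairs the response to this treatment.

Flat markers in slow-growing knockouts make me pause. When the question is whether cells live with mild, chronic activation of the integrated stress response, adaptation may leave these markers looking normal. That question would call for an ATF4 translation reporter, with ISRIB reversal and genetic rescue.

Here, though, the comparison concerns four hours of thapsigargin. That is a strong, acute stress, and the parental samples show that these assays detect a response of exactly the size at issue. The blots and transcripts will do.

I'll divide phospho-eIF2α by total eIF2α using unsaturated exposures, and normalize the transcripts to stable reference genes. For each line and day, I'll calculate the treated-to-vehicle fold change. Then I'll compare log fold changes between each clone and the parent, with days as replicates.

If the difference holds across days in both clones, I'll report that they have an impaired acute response to thapsigargin and give the effect sizes with confidence intervals. I can finish this with the data already in the folder.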